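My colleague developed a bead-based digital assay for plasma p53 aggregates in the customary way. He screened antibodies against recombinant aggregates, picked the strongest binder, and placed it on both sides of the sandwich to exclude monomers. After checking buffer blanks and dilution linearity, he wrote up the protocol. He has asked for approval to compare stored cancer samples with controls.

The protocol is not ready, because nothing in its development tested whether it can tell a patient from a control. Excluding monomers is insufficient for a protein whose normal forms include dimers and tetramers. These repeat the epitope too, and they are the likely source of the high control readings such assays give. Neither clean buffer blanks nor a strong recombinant response would expose this.

He should add a second configuration, in which DO-1 captures p53 regardless of conformation and biotinylated PAb240 reports only protein that has unfolded. Both configurations should then be run on a minimum of ten cases and ten controls collected in the same way. For each, he should plot individual readings beside the blank and calculate the area under the ROC curve. Approval should go to the pair with good discrimination and controls close to background. That will probably be the PAb240 pair, even with severalfold less signal.

Its readings may include unfolded monomer, so he should also verify aggregates by pull-down and super-resolution imaging against a denatured monomer reference.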